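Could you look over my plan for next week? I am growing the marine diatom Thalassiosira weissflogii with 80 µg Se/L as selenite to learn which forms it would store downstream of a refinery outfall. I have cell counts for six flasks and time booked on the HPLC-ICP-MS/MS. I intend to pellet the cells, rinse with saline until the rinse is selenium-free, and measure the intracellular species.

Change the rinse, because selenite can cling to cells even when saline comes away clean, and you would count it as stored. Resuspend and centrifuge three times, always in ice-cold 25 mM sodium phosphate with 0.6 M NaCl and 2.4 mM NaHCO₃ at pH 7.5, then snap-freeze.

This needs validating for diatoms. Split one culture among one, two and three washes, with and without phosphate, and analyze the cell extracts. You want selenite per cell to stop falling while organic peaks persist. If those drop too, adjust salinity or spin force.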